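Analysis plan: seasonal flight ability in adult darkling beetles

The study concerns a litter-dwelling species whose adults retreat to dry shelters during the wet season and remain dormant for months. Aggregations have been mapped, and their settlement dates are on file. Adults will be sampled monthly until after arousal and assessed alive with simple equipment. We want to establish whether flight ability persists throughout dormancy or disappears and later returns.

The primary outcome will be takeoff from a wet tile surrounded by water. Tossing is unsuitable as the sole measure, because dormant adults that can fly may ignore it entirely, falsely suggesting complete flight loss. Wetness motivates them to leave, while the water blocks departure on foot.

We will half cover an earthen tile with water in a plastic tray, keeping it away from the sides, and place about 20 randomly chosen adults on its wet surface. A pilot on dormant adults will set a cutoff well beyond the slowest takeoff. Cutoff, water level and time of day will then remain constant.

For each month, we will report the number flying divided by the number tested, listing separately those that stay and those that enter the water. Analyses requiring independent observations will use beetles tested singly.

Support for the assay is qualitative and limited to one species, so the pilot will also include a separate tossed group. Flight in either test will establish takeoff ability, though not endurance. If none fly, we will check the setup with active adults and try another escape stimulus. Any claim of muscle degeneration will require dissection.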